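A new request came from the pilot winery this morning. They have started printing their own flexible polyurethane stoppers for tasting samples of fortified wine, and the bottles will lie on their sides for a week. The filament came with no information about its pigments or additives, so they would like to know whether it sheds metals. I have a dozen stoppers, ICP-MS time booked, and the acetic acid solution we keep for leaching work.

Ordinarily I'd soak them in 3% acetic acid and call that the worst case, but an elastomer can pass that easily and still fail for lead or nickel in 50% ethanol. Lead can come out over a hundred times higher. These stoppers will touch alcohol, so I'll soak separate pieces in each liquid for ten days at 40 °C, with matching blanks. Acid often wins for zinc, so each element gets judged on whichever reading is larger. Neither liquid is wine, and I'll check any costly failure in the wine itself.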